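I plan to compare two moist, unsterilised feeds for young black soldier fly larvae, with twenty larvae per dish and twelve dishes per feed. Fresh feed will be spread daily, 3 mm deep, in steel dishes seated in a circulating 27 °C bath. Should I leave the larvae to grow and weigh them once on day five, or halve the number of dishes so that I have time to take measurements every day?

Keep all the dishes and weigh once. A single endpoint does invite the question of what came and went beforehand. In bulk rearing, feeds heat themselves at different times, so boxes can be over 20 °C apart midway and agree at harvest, with any heat damage then blamed on nutrition.

That requires enough material to hold heat in while it is being produced. Your feed is a thin smear on metal in moving water, so heat leaves almost as it forms. There is no insulated core in which a hidden peak could build.

Daily measurements would cost you replicates without helping this comparison. Randomise the dish positions, count and weigh survivors on day five, and compare the feeds with each dish as one replicate.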